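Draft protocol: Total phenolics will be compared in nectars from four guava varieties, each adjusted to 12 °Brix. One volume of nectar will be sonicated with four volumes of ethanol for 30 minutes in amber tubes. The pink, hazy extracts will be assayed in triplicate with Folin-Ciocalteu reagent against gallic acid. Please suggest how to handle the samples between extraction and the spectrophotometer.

Comments: Something must be removed before these can be read, yet the result is meant to describe the whole nectar. Whenever part of a target travels with what a cleanup removes, totals fall, often unequally. Soil scientists meet this when they rinse salt from a mineral fraction and wash away some of the carbon they meant to measure, more from some soils than others.

Here the haze may carry reactive compounds, so a variety that holds more on its pulp could be ranked unfairly low. In cloudy sea buckthorn extracts, filtering or spinning at high speed first lowers Folin values by roughly a fifth to a third, even after sonication. For guava that is only a suspicion, so I would develop the colour before removing the solids, and test whether the order matters.

1. Resuspend each extract before diluting or pipetting.
2. Run the complete reaction on the cloudy aliquot, staggering tubes to keep times equal.
3. Filter through 0.22 μm Nylon 66 and read promptly at 760 nm. Treat standards and blanks identically.
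4. For each variety, also assay a portion clarified beforehand. Adopt that order only if its shortfall is negligible in all four.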